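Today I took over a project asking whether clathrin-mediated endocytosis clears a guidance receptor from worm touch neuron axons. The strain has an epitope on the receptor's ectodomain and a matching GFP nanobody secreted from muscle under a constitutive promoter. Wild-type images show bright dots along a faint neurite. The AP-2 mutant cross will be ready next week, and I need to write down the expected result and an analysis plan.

Bright dots on a faint neurite, with label always available, make me think I may be looking mostly at endosomes. Receptor carries nanobody inward continually, and quenching and breakdown need not remove it fast enough to prevent a large pool. My provisional prediction is therefore a dimmer mutant with fewer dots.

Let me check the arithmetic. Surface fluorescence S, internalized with rate constant k and visible inside for time T, gives a steady total of S(1 + kT). Were kT equal to 5, stopping uptake would require a sixfold surface increase merely to break even. Expecting brightening could make me reject a correct hypothesis.

First I'll put a red tag on the cytoplasmic tail. Red alone will suggest biosynthetic carriers, and red with green will mean the receptor has been exposed outside. An epitope-free control should lack green.

Then comes the measurement everything depends on, which is summed punctate versus diffuse green in wild type. I'll bleach both pools of directly tagged receptor, looking for lateral refilling of membrane and poor recovery of vesicles. Stationary surface clusters could fool me, so I also need AP-2 and RAB-7 colocalization.

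For each genotype, I'll record total green and dots per micron separately. If both decline, reduced uptake is my first suspect.

I'll follow with temperature-sensitive dynamin, warming controls identically and scoring regions separately. Vanishing dots would support endocytic origin. Remaining dots would send me to verify the block and consult the two colors, endosome markers and AP-2 mutant.

I must also check red for reduced expression or trapping in the soma, confirm that muscle still secretes nanobody, and examine an endogenous direct tag in case overexpression distorts localization.

The evidence behind my prediction covers one receptor in another neuron type. If my signal turns out to be mainly plasma membrane, the mutant may well brighten.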